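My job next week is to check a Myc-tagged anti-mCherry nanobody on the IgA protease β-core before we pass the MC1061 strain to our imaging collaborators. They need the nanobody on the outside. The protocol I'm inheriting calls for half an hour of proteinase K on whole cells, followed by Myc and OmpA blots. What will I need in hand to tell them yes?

I'll need SurA antibody as well. Nanobody fusions on this β-core can lose almost half their signal in MC1061 without any surface staining, and periplasmic SurA goes down just as far while OmpA scarcely moves. So the inherited blots could talk me into an unsupported yes. I'll split one induced culture, digest half, add PMSF to both, and read all three proteins against the mock. Matching Myc and SurA losses would leave display unproven, though still possible. My yes depends on Myc falling well beyond SurA, plus anti-Myc fluorescence on unpermeabilized cells.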